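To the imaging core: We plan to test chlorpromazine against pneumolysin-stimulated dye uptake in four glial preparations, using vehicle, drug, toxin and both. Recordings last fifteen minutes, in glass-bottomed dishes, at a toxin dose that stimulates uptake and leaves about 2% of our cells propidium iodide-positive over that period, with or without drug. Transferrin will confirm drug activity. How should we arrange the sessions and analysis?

Pairing two membrane-active agents can spoil such a comparison, because injury from the pair may conceal inhibition. Chlorpromazine does increase cytotoxicity, and stops blocking uptake, at higher pneumolysin doses. That problem requires added damage, however, and your permeabilization is both low and unchanged by the drug. You can keep your dose and read the curves normally.

Book one session per preparation, with all four groups in each. Divide every trace by its starting value, then divide toxin by vehicle and the combination by drug alone. Compare areas under those curves within sessions, treating preparations as replicates. Should the drug fail to inhibit, combined toxicity won't be the explanation.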